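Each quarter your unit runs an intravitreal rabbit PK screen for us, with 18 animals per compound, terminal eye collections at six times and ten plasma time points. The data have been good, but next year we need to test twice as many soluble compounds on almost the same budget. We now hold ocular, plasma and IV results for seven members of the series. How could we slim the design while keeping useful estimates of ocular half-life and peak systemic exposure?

I'd move to about six rabbits per compound, with serial plasma and a few terminal eyes. Anchor ocular half-life on the eyes. Even with fast systemic clearance, transit between vitreous and blood can delay the plasma peak and flatten the tail, though not for every drug.

Test this on your seven compounds first. Fit plasma with and without a transit compartment, fixing the vitreal and IV rates. Trust plasma half-lives only if they match the vitreous values and are at least three times the IV values. Then subsample to the design below, looking for preserved ranking, with half-life and Cmax within roughly 30%.

- Collect eyes from two animals at each of three times: day one, about two expected half-lives and about four.
- Keep seven or eight plasma times, with five or six from the first hour through three half-lives to catch early or late peaks.
- Fit eye and plasma data together in a population model informed by the existing series.
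- Repeat a known compound yearly to detect drift.

If plasma levels are too low to follow, or transit or systemic elimination is slow, use eight to ten animals across four or five terminal times. Cassette dosing two or three compatible compounds is another option when the assay is sensitive enough. Keep the full design for development candidates and compounds that may precipitate or bind strongly to tissue.

Twice the compounds would then need only two-thirds of today's animals, but assay setup costs could double, so price a shared LC-MS/MS method early.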